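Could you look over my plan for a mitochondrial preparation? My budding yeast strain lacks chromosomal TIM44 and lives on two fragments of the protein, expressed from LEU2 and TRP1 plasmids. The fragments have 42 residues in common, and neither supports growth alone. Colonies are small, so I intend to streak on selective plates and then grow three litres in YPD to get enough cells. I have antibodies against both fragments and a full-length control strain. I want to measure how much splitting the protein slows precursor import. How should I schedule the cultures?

Grow the strain without leucine and tryptophan from the first plate to the harvest, and drop YPD even for the last night.

Survival demands Tim44 function, which one intact gene can supply. Your plasmids can recombine through their shared coding segment to rebuild that gene, making the second plasmid dispensable. These faster cells can yield detectable full-length protein after one night in rich medium, and your import defect would look too mild. Continuous double selection can keep that protein undetectable, probably by removing recombinants that have lost a marker.

1. Prepare 0.67% yeast nitrogen base, 2% glucose and supplements lacking leucine and tryptophan. Use this for every maintenance plate, starter, preculture and main culture.
2. Begin at 30°C on glucose, because a weak split strain may not tolerate lactate or 37°C.
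3. Record a growth curve in this medium. Allow each stage the doubling time multiplied by log2(target OD/starting OD).
4. Expand a 10 mL starter to 180 mL at OD600 1.0, then inoculate three litres at 0.05. With a six-hour doubling time, for example, reaching 0.8 takes 24 hours.
5. Harvest in logarithmic phase, as judged from your curve. If you need more mitochondria, increase the volume.
6. Grow the full-length control, carrying both markers, in the same medium.
7. Immunoblot every preparation with both antibodies beside that control, since some recombinants could retain both markers. Discard any split preparation with a full-length band, and treat unexpectedly fast growth as a warning.

Do not assume you can trim away the overlap, as both fragments may need it for stable expression. Rich plates are fine for endpoint spot tests if you never propagate cells from them.

The evidence for overnight reversion is limited, and recombination is the likely but unconfirmed cause, so let your blots establish how your strain behaves.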